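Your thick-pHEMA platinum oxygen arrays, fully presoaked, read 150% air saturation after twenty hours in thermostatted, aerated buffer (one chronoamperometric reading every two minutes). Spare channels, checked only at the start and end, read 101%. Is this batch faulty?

Probably not. Frequent pulsing under thick pHEMA can itself make the current grow, even when oxygen has time to diffuse back, and you have applied 600 pulses. The spare channels sat in the same buffer for the same time and held at 101%, so the drift comes from being measured. They also largely clear the bath, the soak and the reference, if it is shared.

The mechanism is uncertain. Oxygen reduction generates hydroxide and some peroxide, which may alter the pHEMA, letting more oxygen through, while retained peroxide could add reduction current. The next candidate is gradual cleaning or oxide reduction at the platinum. Simple oxygen depletion would lower the reading.

To separate these, rest the drifted channels in buffer for several hours, then take one reading. Recovery towards 100% favours accumulation or reversible swelling, although platinum can also slowly deactivate. Compare used and spare channels under a microscope for lifting or blisters, then by cyclic voltammetry, which goes last because it alters the surface. An oxygen wave shifted to less negative potentials, with sharper hydrogen peaks, suggests activation.

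The fix is fewer pulses, so default to hourly readings. Your drift is roughly 0.08% per pulse, so as a first estimate, a 5% limit allows 60 pulses per run. To check, divide fresh channels between intervals of 2, 30 and 60 minutes in protein-free buffer, at least three each, keeping some spares. Plot drift against both time and pulse count. If the curves coincide by pulse count, budget that way. If longer rests reduce drift per pulse, clearance matters too.

You can also try the shortest pulse that gets past the charging transient and the least negative potential on the oxygen plateau. Confirm that channels rest at open circuit. Stronger buffering should help if pH is responsible. For activation, condition with your measurement waveform and calibrate only if the response levels off. Retire any channels with lifted gel.

If you need more readings, rotate among channels so that each takes fewer pulses. True two-minute resolution needs thinner gel, perhaps with smaller electrodes, since thick pHEMA can take tens of minutes to respond. Calibrate at the interval you will use, and avoid rescuing this run with a shared straight-line correction, because channels drift by different amounts.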